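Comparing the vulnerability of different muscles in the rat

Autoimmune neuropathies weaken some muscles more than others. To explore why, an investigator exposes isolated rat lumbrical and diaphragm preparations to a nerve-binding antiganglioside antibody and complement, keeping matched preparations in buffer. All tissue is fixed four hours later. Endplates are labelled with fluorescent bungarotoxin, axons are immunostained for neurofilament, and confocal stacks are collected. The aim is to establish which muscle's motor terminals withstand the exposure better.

Most investigators would begin by measuring neurofilament fluorescence within each endplate. This works if injured axons lose their stain. Soon after complement attack, however, the cytoskeleton may separate into pieces that remain in position and bind antibody well. A badly affected muscle can then appear resistant merely because its debris has not gone. The remedy is to ask whether the branches are still continuous.

1. Run a pilot on exposed and buffer-only samples of both muscles. Establish whether staining vanishes or breaks up, assemble reference pictures, and write down the criteria before making the comparison.
2. Sample at least 100 endplates from each preparation, viewing bungarotoxin only, so that the state of the nerve cannot influence selection.
3. Working from coded images, assign every terminal to one class. Normal terminals have unbroken, well-defined branches. Fragmented terminals show isolated segments or dots, regardless of brightness or area. Absent terminals show nothing above background.
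4. Examine possible breaks in successive optical planes. A projection can bridge a true gap, while a cut surface can produce a false one. Each muscle's buffer control shows how irregular a healthy terminal may be.
5. Calculate 100 × normal / (normal + fragmented + absent) for each preparation, and compare muscles using rats as replicates. Combining fragmented with normal terminals would restore the original error.
6. Present all three proportions, with fluorescence and coverage as supporting data.

Buffer controls should be almost entirely normal, and an independent blinded observer should reach similar scores. Check antibody deposition too, since unequal binding could itself explain a difference, and relate the scores to C3c and membrane attack complex staining.

This approach rests on a small amount of mouse evidence, which makes the pilot essential in rats. Repeat it after any change of antibody, strain, dose or timing. Where injury clears neurofilament in both muscles, fluorescence remains adequate. Fragmentation demonstrates cytoskeletal damage, but does not show that denervation would be permanent.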